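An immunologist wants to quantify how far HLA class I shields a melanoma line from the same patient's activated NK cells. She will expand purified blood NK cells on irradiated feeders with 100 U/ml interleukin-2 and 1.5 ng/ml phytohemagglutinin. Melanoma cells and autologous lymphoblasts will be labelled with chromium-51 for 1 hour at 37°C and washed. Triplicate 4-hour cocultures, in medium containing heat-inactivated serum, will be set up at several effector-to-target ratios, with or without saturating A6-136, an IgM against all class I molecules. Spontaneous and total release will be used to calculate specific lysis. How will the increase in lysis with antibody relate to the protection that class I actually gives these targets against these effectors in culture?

The chromium starts inside the targets, and washing removes what was not taken up. It then reaches the supernatant through killing or leakage, while some stays in debris. Spontaneous and total release account for leakage and available label for each target, so the main question is whether the antibody opens another route out.

An IgG could recruit NK cells through CD16 and exaggerate protection, but IgM does not engage that receptor. IgM fixes complement well, but your serum is heat-inactivated. Direct damage over four hours is unlikely, and would be visible in targets incubated with antibody alone.

The antibody also coats class I on the NK cells, which might then attack one another. Those cells contain no chromium, so their deaths add no counts. They would have to be lost or distracted in substantial numbers to reduce target killing, and healthy NK cells are relatively poor targets over this interval.

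Finally, a target can release its label only once. If lysis approaches its plateau at high effector ratios, the antibody increment will be compressed, but your titration lets you identify and avoid that range.

The increase in specific lysis should therefore be a good estimate of the net protection class I gives each target against these effectors, including inhibition through KIRs and through HLA-E and NKG2A. Report the difference at matched ratios below the plateau. The lymphoblasts should go from little lysis to substantial lysis, confirming blockade, while the melanoma's increase will reflect how much it relies on class I.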